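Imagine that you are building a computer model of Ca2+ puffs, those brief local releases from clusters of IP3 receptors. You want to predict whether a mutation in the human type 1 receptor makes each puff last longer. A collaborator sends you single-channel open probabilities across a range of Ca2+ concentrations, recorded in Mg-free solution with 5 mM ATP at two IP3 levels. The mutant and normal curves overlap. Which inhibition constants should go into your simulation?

You can't choose them yet. Feed in those curves and your model will predict identical puffs, but the curves describe receptors saturated with free ATP. In cells, most ATP is bound to magnesium, and the free pool is perhaps ten to a hundred times smaller. Saturation can conceal weakened Ca2+ inhibition entirely, at both IP3 levels.

So ask for new recordings at 100 micromolar Na-ATP, close to the EC50 of about 150, with no magnesium and 1 micromolar IP3. Have your collaborator cover 0.05 to 300 micromolar free Ca2+, including 30 and 100, because lowering ATP pushes the curve to the right. Keep 5 millimolar ATP alongside, with Ca2+ buffered and measured separately for each.

Now fit each limb on its own: Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). The A terms are the plateaus, K is the midpoint and p is the slope. Build your model on the low-ATP fits.

We know of this behavior at just one site, so test your prediction by imaging puff decay in cells with matched receptor expression.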